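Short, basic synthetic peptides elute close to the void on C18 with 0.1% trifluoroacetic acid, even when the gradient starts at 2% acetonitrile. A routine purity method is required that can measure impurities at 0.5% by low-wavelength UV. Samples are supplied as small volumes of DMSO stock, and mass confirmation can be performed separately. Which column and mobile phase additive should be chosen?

Choose a C18 rated for fully aqueous eluents, with roughly 100 Å pores, and replace TFA with 0.1% heptafluorobutyric acid (HFBA). This more hydrophobic counterion substantially increases retention of basic peptides.

Put it in both eluents, equilibrate thoroughly, hold at 2% acetonitrile for three minutes, then run to 40% over 20 minutes, detecting at 214 nm. Reserve the column for this method, as HFBA lingers and suppresses MS signals.

DMSO absorbs strongly and distorts early peaks, so dilute stocks at least tenfold with starting eluent. Run a matched DMSO blank and confirm that a 0.5% standard gives a signal-to-noise ratio above 10.

If the baseline prevents this, use 20 mM potassium hexafluorophosphate in phosphate at pH 2.5, which is more transparent but requires desalting fractions before MS.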